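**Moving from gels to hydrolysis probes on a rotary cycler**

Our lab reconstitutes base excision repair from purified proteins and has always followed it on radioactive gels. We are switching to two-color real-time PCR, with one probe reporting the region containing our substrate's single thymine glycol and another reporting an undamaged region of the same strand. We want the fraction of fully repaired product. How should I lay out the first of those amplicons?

**Best answer:** Put the lesion under a primer, opposite a penultimate A, so that the primer extends exactly one base beyond it. Leaving thymine glycol mid-amplicon relies on a leaky stall, whereas this arrangement should separate damaged from repaired strands by five cycles or so, perhaps six.

Ordinary Taq suits you, since it cleaves probes but cannot proofread. Avoid blends with proofreading activity, which collapse the difference to around one cycle.

The optimum hasn't been mapped across sequences. Check ends from −1 to +2 (the lesion being 0) with pure damaged and intact substrate, requiring efficient amplification of the latter.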